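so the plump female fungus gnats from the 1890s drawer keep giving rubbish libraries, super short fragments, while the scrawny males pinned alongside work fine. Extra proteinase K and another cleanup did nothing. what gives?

Most likely the females' DNA broke down in the 1890s, while they were drying. A plump abdomen full of eggs probably stays moist longer, giving nucleases and gut microbes time to work, whereas a skinny male dries quickly. Proteinase K and cleanups can't mend broken DNA, and each cleanup loses more of the short pieces you have.

Use males from this drawer wherever the question allows, since even a tiny one can supply a good genome. Bear in mind that they typically give half the coverage on the X, and that if these are sciarids, some species have an X variant found only in females. Smaller isn't better in every collection, so check a few of each sex with a shallow run before choosing from other drawers.

Where you need females, budget spare specimens and sequencing, and try leaving the abdomen out. If the curator agrees, use two or three legs, or the head and thorax, which should have dried sooner. Purify with an ancient DNA silica method that keeps fragments down to about 30 bp, and elute in around 20 µl into low-bind tubes. Then make single-stranded libraries with SRSLY or the Santa Cruz Reaction. Skip shearing, use a uracil-tolerant polymerase and the short-fragment bead ratios, and set the cycles by qPCR. That prep is also the best rescue for your leftover extracts.

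Two other things could be contributing, and a shallow run or your existing reads will separate them. If the longer reads are largely bacterial or fungal, microbial DNA is swamping the gnat's, and dropping the abdomen should help there too. If there is almost no insert, with a sharp library peak around 120 to 145 bp depending on your adapters, you have adapter dimers from too little usable input, so reduce the adapter. Short reads that do map to the gnat point to plain degradation.

Before using up more specimens, compare legs against abdomen from three females, with a male and a blank alongside. Judge them by insert length and unique mapped reads, because a good leg extract may be too dilute to register on a Qubit.

If the legs are just as bad, top up any female libraries with low duplication. Those that stay shallow may still be usable if you call one allele per site.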